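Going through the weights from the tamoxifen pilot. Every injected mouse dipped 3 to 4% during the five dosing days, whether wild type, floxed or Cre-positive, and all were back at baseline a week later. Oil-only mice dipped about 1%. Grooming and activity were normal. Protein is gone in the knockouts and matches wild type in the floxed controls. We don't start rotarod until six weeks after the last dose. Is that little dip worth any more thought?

No, a 3 to 4% dip that resolves within a week is an ordinary response to tamoxifen, which briefly reduces food intake. It was the same in every genotype, so nothing points to the deletion or Cre, and the 1% in the oil group fits with handling and injection. The protein results also show that the regimen does what you need.

Six weeks is a comfortable washout for rotarod, so keep the dose and schedule as they are. Give the floxed controls the same tamoxifen course as the knockouts, and any lingering drug effect will be shared by both groups.

For the main cohort, carry on weighing daily during dosing and once more a week later, using the limits already in your animal protocol. Moist chow on the cage floor is an easy help if an individual mouse drops more than the rest. Record weights again on the first rotarod day, since heavier mice tend to fall sooner and you'll be glad to have the numbers when comparing groups.

The pilot needs only a sentence in your methods, saying that tamoxifen caused a transient 3 to 4% weight loss in all genotypes, with full recovery within a week. Go ahead and book the rotarod.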